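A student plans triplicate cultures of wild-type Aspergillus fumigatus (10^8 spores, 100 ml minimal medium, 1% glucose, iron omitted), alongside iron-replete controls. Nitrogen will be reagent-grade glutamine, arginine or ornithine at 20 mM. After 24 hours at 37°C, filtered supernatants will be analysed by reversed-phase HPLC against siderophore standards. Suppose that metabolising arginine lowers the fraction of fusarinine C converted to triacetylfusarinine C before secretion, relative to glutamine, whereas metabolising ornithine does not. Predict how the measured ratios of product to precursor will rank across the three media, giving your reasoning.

I'll start with what the ratio reports. Fusarinine C is built from ornithine-derived units and acetylated by SidG to give triacetylfusarinine C. Both are secreted, so the supernatant should record the fraction converted, unless something else shifts conversion or removes one compound selectively. Extra ornithine might raise total output, but that alone wouldn't change the ratio if the converted fraction stays the same.

Could iron in the reagent-grade ornithine relieve starvation? At 20 mM, I'm adding about 3 g per litre. Assuming roughly 1 to 10 ppm iron, that contributes about 0.05 to 0.5 µM, against tens of micromolar in a typical replete medium. The upper end could increase biomass and trim siderophore output, but this heavy inoculum should quickly use it up and remain starved. It is unlikely to reorder the ratios, and substantial contamination would show as output falling towards the replete controls.

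I also wonder about loss after secretion, since fusarinine C is more readily hydrolysed than its acetylated product. Arginine free base would make the medium alkaline and could inflate the ratio by destroying precursor. However, minimal medium is normally adjusted to about pH 6.5, and extensive ammonia release is more likely after glucose runs out than during a day of iron-limited growth. To hide a twofold fall in the ratio, half the precursor would have to disappear specifically in arginine medium. I don't expect that, and setting the pH after adding the amino acids and reading it at harvest covers the concern.

I therefore predict that the ratio of triacetylfusarinine C to fusarinine C will be about equal on glutamine and ornithine, and lower on arginine. This applies to the iron-starved cultures, as the replete controls will probably secrete too little for a meaningful ratio.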